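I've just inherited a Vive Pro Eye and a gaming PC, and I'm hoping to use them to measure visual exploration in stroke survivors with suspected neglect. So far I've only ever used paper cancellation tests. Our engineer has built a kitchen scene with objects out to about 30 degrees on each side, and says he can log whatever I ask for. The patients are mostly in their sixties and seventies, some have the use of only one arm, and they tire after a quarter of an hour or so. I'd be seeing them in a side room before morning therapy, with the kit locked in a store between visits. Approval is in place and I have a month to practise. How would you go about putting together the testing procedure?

I'd use a short, seated free-viewing and search procedure, with under ten minutes in the headset and spoken responses so nobody needs a controller.

- Set up before the patient arrives, with taped positions for the chair and base station, and check straight ahead after every unpacking. Let the headset warm up to reduce fogging.
- Allow four minutes to seat them with the trunk supported and square, fit the headset, calibrate, and validate left, centre and right. When fitting over glasses, fold down the rubber flaps at the bottom of the headset, since frames can push them over the tracker's illuminators and spoil calibration.
- Record a minute of free viewing, then about six 30-second searches, such as counting cups, balanced across sides. Start each centrally, and stop for nausea or fatigue.
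- Log timestamps, gaze and head direction separately, validity for each eye, objects hit and trial events.

Make mean horizontal gaze relative to the trunk your main measure, with time spent on each side as a second. Ask for objects out to about 60 degrees, since 30 may miss milder neglect.

Patients may miss calibration dots on their neglected side, so cue them verbally then, but never during trials. After two failures with a refit in between, fall back on head direction. Record visual fields, because hemianopia also alters exploration, and do your cancellation test after a rest for comparison.

Spend two weeks practising on colleagues and two on healthy older adults, including glasses wearers, which also gives you a rough reference range.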